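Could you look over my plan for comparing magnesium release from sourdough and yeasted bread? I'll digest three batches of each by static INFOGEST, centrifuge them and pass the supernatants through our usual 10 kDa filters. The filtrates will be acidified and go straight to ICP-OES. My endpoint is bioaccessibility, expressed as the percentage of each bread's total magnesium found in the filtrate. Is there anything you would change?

Your preparation suits the question. The time to worry about 10 kDa filtrates is when they go onto Caco-2 monolayers at 1:10. There they lower electrical resistance within a few hours, usually with acceptable MTT viability, and leakage can be misread as absorption. That effect differs between labs, so people doing such work should check their own cells, starting from 3 kDa filtration.

Your filtrates go directly to an instrument, which leaves no barrier to protect. A tighter membrane would offer you nothing on that score, and it could change the fraction you are calling bioaccessible.

Run a water digest with each set to account for magnesium in the enzymes, bile and simulated fluids. Measure total magnesium in each batch of bread, and keep centrifugation and filtration identical across samples. Subtract the blank from the filtrate concentration, correct for any dilution and multiply by the digest volume. Divide by the magnesium in the portion digested and multiply by 100.

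State the cutoff in your methods, and go ahead with your 10 kDa filters.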